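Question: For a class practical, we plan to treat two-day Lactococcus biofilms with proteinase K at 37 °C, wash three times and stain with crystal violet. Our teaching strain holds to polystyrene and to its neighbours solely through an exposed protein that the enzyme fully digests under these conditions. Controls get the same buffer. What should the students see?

Best answer: Digesting a surface and then measuring it with a dye can be ambiguous, because treatment may change uptake as well as amount. In some lactic acid bacterial biofilms, protease actually darkens the stain, as does periodate. Possibly the cells loosen and admit more dye while another scaffold, such as extracellular DNA, keeps them in place.

That requires a layer that stays attached after digestion. Your strain has just one means of holding on, and the enzyme destroys it. The cells will leave with the washes, so their capacity for dye won't matter.

Expect pale treated wells and purple controls. Run the practical as written, subtract the usual blanks, and have the students divide treated absorbance by control absorbance. They can read a ratio well below one as biofilm removed.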